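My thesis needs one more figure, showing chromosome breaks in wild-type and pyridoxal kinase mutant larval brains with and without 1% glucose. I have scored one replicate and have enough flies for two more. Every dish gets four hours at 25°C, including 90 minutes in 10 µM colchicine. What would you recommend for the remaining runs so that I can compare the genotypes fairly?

Your dishes share a protocol, but in mutants given glucose, about 40% of mitotic cells will retain spindles through colchicine. Keep 1.7 mM tyrosine in all four groups for the whole incubation to cut that roughly in half. Reserve pyridoxal phosphate for rescue controls, because it reduces breakage as well as improving arrest. Tyrosine has no detectable effect on breakage, so your first replicate remains usable. Since that evidence is slim, score an extra mutant glucose dish without tyrosine, and check arrest by staining for tubulin.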